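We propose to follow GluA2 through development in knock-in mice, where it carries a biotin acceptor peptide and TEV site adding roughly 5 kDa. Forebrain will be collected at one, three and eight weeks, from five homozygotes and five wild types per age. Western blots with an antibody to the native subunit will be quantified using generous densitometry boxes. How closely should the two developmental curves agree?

Colleague's review: One curve will come from an altered protein and the other from the original. If an alteration changes the signal obtained per molecule, curves can separate although the amounts agree, and a gap repeated at every time point looks especially persuasive.

I would expect that the knock-in curve may sit lower. A tag this small is enough to smear GluA2 and create a significant false deficit, and larger boxes don't guarantee equal detection. You might report a lasting shortage of receptor in normal animals. The effect is unexplained and its size may vary with age, so there is no reliable correction factor to apply.

Please build tag removal into each age. Keep lysates unheated and free of SDS and cysteine-alkylating inhibitors, then incubate both genotypes with and without TEV. Establish in a pilot that digestion abolishes the receptor's tag signal, yields one band near wild-type size, and leaves wild-type intensity alone. Run each age's four conditions together, and draw the abundance curves from the cleaved samples. Those should coincide if expression is normal.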